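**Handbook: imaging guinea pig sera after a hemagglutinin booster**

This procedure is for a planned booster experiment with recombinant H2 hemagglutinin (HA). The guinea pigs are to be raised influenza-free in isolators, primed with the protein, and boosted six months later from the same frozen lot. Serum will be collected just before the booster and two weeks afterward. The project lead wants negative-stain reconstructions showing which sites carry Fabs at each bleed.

A second antigen is needed when earlier exposure involved something different from the vaccine. In people given H2, Fabs can newly show at a site on H1 while going unseen on H2, an observation confined to one epitope in one donor.

These animals will have met only one HA, so the earlier antigen and the booster are the same protein. There is no older strain for recalled antibodies to prefer, and none on which scarce Fabs could show up better. Follow the ordinary procedure.

1. **Purify IgG from each bleed and digest it with papain.** Monovalent Fabs avoid the cross-linking that makes intact IgG clump HA trimers.
2. **Mix 500 μg of digest with 10 μg of the H2 protein.** Use one tube per bleed. The large excess of digest is needed because only a fraction of serum antibody recognizes HA.
3. **Incubate for 16–20 hours at room temperature.** This gives the complexes time to form.
4. **Purify by size exclusion.** Free Fab and Fc would otherwise crowd the images.
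5. **Apply the complexes to grids at about 20 μg/mL and stain with 2% uranyl formate.** This should give separated particles with good contrast.
6. **Pick 100,000–400,000 particles per sample.** A polyclonal mixture divides into many classes, each of which needs enough views.
7. **Classify in 2D and then in 3D.** The first pass removes debris, and the second separates complexes by Fab position.
8. **Fit an HA model into each reconstruction and compare the bleeds.** A shared model lets you name the sites consistently.

Prepare two complexes per animal, both with the H2 immunogen, and give the project lead the sites observed before and after the booster.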